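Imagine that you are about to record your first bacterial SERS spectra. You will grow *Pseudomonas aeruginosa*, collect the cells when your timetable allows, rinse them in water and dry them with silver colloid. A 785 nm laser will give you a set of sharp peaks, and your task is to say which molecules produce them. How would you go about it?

Most people would reach for a nucleobase table, reasoning that washing removes anything secreted, and would think of pigment only if the broth looked green. Both steps can mislead you. Washed, dried cells of strain PAO1 give a spectrum dominated by pyocyanin at 6 hours. At 3 hours the pigment is insignificant, and at 24 hours it is insignificant again, although the broth is then blue-green.

Other isolates can behave differently, so find out what yours does. Harvest at 3, 6 and 24 hours on three separate days. Bring every harvest to an optical density of 0.3, because a five- to tenfold rise in cell density can itself alter the pattern. Wash three times, and dry the cells, the filtered final wash and a pyocyanin standard separately with colloid. Include a colloid blank.

If only the cells match the standard, call the pigment cell-associated. If the wash matches too, wash further and repeat. If neither matches, turn to nucleobase standards. Then choose the most repeatable harvest time, usually 6 hours, and keep to it.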